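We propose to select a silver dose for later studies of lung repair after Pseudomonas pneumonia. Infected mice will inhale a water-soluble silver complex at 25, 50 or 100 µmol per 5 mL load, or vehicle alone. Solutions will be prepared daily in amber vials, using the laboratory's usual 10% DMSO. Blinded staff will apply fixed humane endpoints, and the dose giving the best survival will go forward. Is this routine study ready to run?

Review: Subjective euthanasia decisions are the familiar weakness of survival work, but blinding and fixed endpoints answer that concern.

My reservation is that an optimum is being sought in the presence of a second biologically active substance. When two substances modify each other's effects, the peak of the curve belongs to the mixture, and may lie far from the peak for the drug alone. The vehicle group gives no warning, since the two never meet in it.

The second substance here is DMSO. At 10%, it seems to cost soluble silver complexes most or all of their survival advantage at 100 µmol, enough to invert the order of the doses. This rests on little evidence and has no established mechanism. Even so, the authors could select 25 µmol, blame silver toxicity for the rest, and build their repair studies on an inferior treatment.

I recommend revision, because using the same DMSO concentration throughout does not remove its influence on dose selection. This complex needs no cosolvent, so all three doses should be made in sterile water and compared with a concurrent infected water sham. About 1 mM phosphate buffer can be added if the blank nebulizes poorly. Should comparison with the laboratory's DMSO work matter, add bridging arms in 10% DMSO at 25 and 100 µmol, with a separate sham. Select the working dose from the water series.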